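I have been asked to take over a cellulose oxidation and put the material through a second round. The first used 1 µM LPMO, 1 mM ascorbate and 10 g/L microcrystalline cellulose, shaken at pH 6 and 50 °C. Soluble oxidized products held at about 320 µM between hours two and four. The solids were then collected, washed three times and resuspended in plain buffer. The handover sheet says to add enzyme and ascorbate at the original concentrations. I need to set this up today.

Do I have any reason to leave out the ascorbate? I would if I were adding to the original reaction liquid. An LPMO can stop working while reductant remains, and a product-to-ascorbate ratio of about 0.3 would allow for that. Another full dose on top of the leftovers can reduce the yield, probably through peroxide damage, so there I would try enzyme alone first.

But these solids have been washed three times and are sitting in plain buffer. Whatever ascorbate survived left with the liquid. Adding 1 mM now simply restores the starting conditions, and without it the enzyme would lack a reductant. The sheet is right.

I will adjust the suspension to 10 g/L, add 1 µM copper-loaded LPMO, and take a starting sample. Then I will start the reaction with 1 mM freshly prepared ascorbate and shake it in air at 50 °C. I will filter samples at two hours, four hours and the next morning, digest them with endoglucanase, and quantify the oxidized dimers and trimers as usual.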